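The aim is to measure a drug separately in a rat's retina and the pigmented layer behind it. Brief formalin fixation helps part them. I would have expected it to wash the drug out, but pigmented eyes can keep most of it, for reasons not established. Albino eyes lose more.

My other reading concerns finding scarce bacteria in milk by bursting the animal's cells and digesting their DNA. Ethanol preservation ought to expose bacterial DNA to that digestion too, yet enough can survive for sensitive detection. Nobody knows why.

In both, a reasonable guess about what a treatment destroys would make me abandon the better measurement untried. Now for my own job.

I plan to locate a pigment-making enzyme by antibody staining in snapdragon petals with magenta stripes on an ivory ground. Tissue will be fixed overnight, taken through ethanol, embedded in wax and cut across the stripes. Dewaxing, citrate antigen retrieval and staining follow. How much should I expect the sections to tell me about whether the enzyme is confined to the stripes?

Again I have a signal that seems too fragile for its preparation. The pigment corresponds to the drug or bacterial DNA, and the embedding series to the preservative. If I assume that it's gone, I'll be matching shrunken slices to pictures of curved petals, and could mistake a poor match for enzyme outside the stripes.

The reading only tells me to look. The particular fact is that snapdragon anthocyanin and aurone patterns can last into wax, then disappear with dewaxing and in situ processing. I suspect that antibody processing removes them too, so unlike the drug, my signal needs recording partway through.

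I'll omit eosin and check a trial section under brightfield. If stripes show, I'll photograph every section in its wax at fixed exposure and white balance. After staining, I'll retake those fields and align them on distinctive cells, comparing pigment and enzyme within one section.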